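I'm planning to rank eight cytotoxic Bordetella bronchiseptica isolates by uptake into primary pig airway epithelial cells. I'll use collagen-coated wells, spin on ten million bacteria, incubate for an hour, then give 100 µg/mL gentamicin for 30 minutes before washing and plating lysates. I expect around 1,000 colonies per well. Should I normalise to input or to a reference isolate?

Either ratio assumes that everything recovered with the cells was within them. When outside material withstands the step meant to remove it, it gets counted too. Vesicle preparations from flavivirus-infected cultures are an example: virus particles pellet alongside, protect their RNA from digestion, and add to the apparent cargo.

For you, the extra material would be live bacteria on cells or collagen. At 0.01% recovery, you could end up ranking adhesion and drug tolerance, whichever denominator you choose.

In macrophage assays, this species can need about 1 mg/mL gentamicin for a 30-minute kill, ten times the familiar enteric dose. I suspect yours will too, but check every isolate. Give the full inoculum 0.25–2 mg/mL for 30 minutes in your medium without cells, wash, and plate the entire sample. Pick the lowest dose that reliably clears all eight. Leave out the spin as well, since it speeds macrophage damage and may let drug into your cells. Then report each isolate as 100 × recovered count / its own input count.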